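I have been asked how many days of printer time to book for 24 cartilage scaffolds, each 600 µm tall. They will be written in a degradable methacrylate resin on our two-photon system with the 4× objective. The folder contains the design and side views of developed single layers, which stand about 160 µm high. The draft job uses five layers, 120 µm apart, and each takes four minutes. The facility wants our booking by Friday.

Multiplying gives eight hours, but that assumes those five layers will hold together in the solvent. Single-layer height can suggest a spacing about five times too wide, probably because only the voxel's core cures firmly. I could spend the day making stunted scaffolds or empty slides.

If the usable step is nearer 25 µm, I need roughly 20 to 24 layers, or 32 to 38 hours. That factor rests on one resin and objective, so I need our own limit before booking.

I'll print 100 × 100 µm blocks at full height, stepping the spacing from 10 to 120 µm at several powers and speeds that single layers survive. After our normal development, I'll view them sideways and take the widest spacing that reliably leaves sound blocks near 600 µm. I shouldn't expect extra power or a slower scan to save the five-layer plan.

Then I'll recover time by scanning as fast as the blocks tolerate. The booking is 24 × layer count × time per layer at that speed, plus handling and one scaffold imaged before and after washing.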